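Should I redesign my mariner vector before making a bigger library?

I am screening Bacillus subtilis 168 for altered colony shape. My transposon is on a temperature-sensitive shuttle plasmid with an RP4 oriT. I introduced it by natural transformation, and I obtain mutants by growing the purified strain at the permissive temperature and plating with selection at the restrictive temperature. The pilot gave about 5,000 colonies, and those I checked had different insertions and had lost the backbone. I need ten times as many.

Keep your vector and run about a dozen independent cultures through the same temperature shift. A redesign to add the entry-exclusion gene trbK is worthwhile when excess RP4 donors kill recipients through repeated conjugation. Your plasmid entered by transformation and transposes in a pure culture, so no such mating occurs, and an oriT alone cannot cause it. Separate cultures also stop one early insertion from dominating the library. Select as before, spot-check for plasmid loss, pool similar numbers of colonies from each culture, and confirm diversity by sequencing.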